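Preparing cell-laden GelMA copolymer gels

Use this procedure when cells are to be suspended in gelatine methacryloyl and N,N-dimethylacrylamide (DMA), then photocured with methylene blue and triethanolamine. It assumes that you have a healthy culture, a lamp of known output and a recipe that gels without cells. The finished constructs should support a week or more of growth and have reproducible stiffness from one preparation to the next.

The essential rule is to remove free DMA before letting the cells warm up. Its toxicity rises sharply with temperature, and a newly solid gel may have used only about a fifth of its double bonds. Hurrying into warm medium therefore gives inadequate protection.

1. Formulate with no more than about 2% DMA, because higher levels kill more cells.
2. Precool the lamp enclosure, moulds and washing medium to 4 °C, so that nothing reheats the sample.
3. Collect cells separately for each batch. Ice does not prevent their decline over several hours.
4. Dissolve GelMA with heat, then cool the ink to its lowest pipettable temperature before introducing cells. Establish that point with blank ink and cast without delay, because GelMA sets as it cools. For cold extrusion, 3% flows more easily than 4% but cures more slowly.
5. Standardise the time spent cold before exposure, as this can increase stiffness in some recipes. Test the mechanics of both cold and room-temperature gels before treating them as matched.
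6. **Photocure at 4 °C.** A starting exposure for 4% GelMA is 625 nm at about 44 mW/cm² for ten minutes. Cooling slows polymerisation and can disguise a failed cure, so first make sure a blank lasts an hour at 37 °C.
7. **Wash at 4 °C.** Allow about 3 mL of medium per 50 µL gel for ten minutes, once or twice, so DMA escapes while cells are less susceptible. Thick constructs may require more time.
8. Exchange the medium, and only then incubate at 37 °C. The spent wash contains monomer.
9. Examine viability and spreading on days 0, 1 and 7. Early staining overstates survival, although cultures can rebound from a moderate first-day loss.

Evidence for the protection is slim, covering one chemistry and one fibroblast line, with no separate test of cold washing. Confirm cold tolerance for other cells and compare survival with a room-temperature preparation. Inks lacking a small toxic monomer may not benefit.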